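A method that cannot resolve a group will count it as one. In fluorescence microscopy, several silica nanoparticles inside a cell may merge into a single spot, so that counting spots underestimates uptake. Careful workers therefore report objects separately from particles.

On an agar plate, two different root-nodule bacteria may found one colony, probably because they arrive stuck together. The colony looks like the offspring of a single cell, and a mixture gets described as a pure strain.

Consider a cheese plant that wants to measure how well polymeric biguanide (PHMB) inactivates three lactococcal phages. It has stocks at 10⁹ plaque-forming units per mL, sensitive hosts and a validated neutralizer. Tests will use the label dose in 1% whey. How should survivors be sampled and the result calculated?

A plaque, like a spot or a colony, conceals how many individuals lie behind it. This matters because PHMB can bind undamaged phages into clumps. Plaque loss may then flatter the product, however good the neutralizer.

Since no method of separating them is validated, design the test to reveal inconsistency. Sample before addition and at 2, 10, 20 and 30 minutes, diluting at once 50-fold into neutralizer. Plate a tenfold series beyond the first expected blank, and derive a titer from each dilution. Repeated disagreement between dilutions, or rebounds exceeding a water control's scatter, make inactivation unquantifiable. Otherwise, report log₁₀(control titer ÷ treated titer) as a reduction in plaque-forming units, reserving "kill" until electron microscopy shows damage.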